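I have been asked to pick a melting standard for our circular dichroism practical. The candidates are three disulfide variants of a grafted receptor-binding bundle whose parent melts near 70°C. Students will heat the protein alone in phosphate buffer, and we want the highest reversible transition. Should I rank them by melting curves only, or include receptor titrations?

Ranking by fold makes me pause, since structure can look sound while a more exacting function fails. A stable bundle may present its motif badly. That is probably why a disulfide at the far ends of the motif-bearing helices can tighten binding over tenfold and outperform closer ones. If I wanted a binder, I would titrate every variant.

These three may well differ in affinity, but no receptor will enter the cuvette. Unfolding is itself the outcome that I need, so no KD could change my choice. I will run heating and cooling curves at matched concentrations and scan rates, and take the highest-melting variant that refolds.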